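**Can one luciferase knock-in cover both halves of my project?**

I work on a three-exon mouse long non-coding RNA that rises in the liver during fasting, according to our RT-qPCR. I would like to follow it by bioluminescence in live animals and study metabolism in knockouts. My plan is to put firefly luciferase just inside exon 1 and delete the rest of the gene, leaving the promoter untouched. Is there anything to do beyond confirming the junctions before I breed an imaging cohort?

Yes, you need to establish that the light follows the RNA. Correct junctions cannot show that, and neither can a metabolic phenotype.

Hotair illustrates why. Replacing nearly all of it with lacZ from exon 1 leaves the promoter and causes the knockout phenotype, but does not report expression. An allele starting in exon 2 causes the same phenotype and reports faithfully. Lost regulatory or splicing elements are a plausible, untested explanation, and such a loss could affect luciferase too.

1. **Decide what each allele is for.** This is the choice that is hardest to undo. For imaging, keep exon 1 and the first intron and replace from exon 2. Do likewise if a neighboring gene may share the promoter. The leftover RNA could retain function, so the fuller deletion is the safer knockout. Since you want both, build both and compare their phenotypes. Supply luciferase with its own start codon and Kozak consensus.

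2. **Check any existing lines.** Map their breakpoints and trace each published image to its allele. Expect little signal from a design matching a failed reporter, and regard a new design as unvalidated.

3. **Pilot before expanding.** Image about five fasted heterozygotes with wild-type littermates and a proven luciferase line, all given luciferin. Include absence of specific signal among the outcomes.

4. **Measure the native RNA.** Use wild types matched for age and fasting. Dark heterozygotes, with RNA present and a bright positive control, implicate the allele. In that case, map expression by in situ hybridization or a validated exon 2 allele, and keep the deletion for metabolism. If the RNA is missing too, revisit the age or fasting conditions.

Exon 1 replacements do not usually fail, and one locus cannot supply a failure rate. Starting in exon 2 is a precaution. If your full replacement passes these checks, use it.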